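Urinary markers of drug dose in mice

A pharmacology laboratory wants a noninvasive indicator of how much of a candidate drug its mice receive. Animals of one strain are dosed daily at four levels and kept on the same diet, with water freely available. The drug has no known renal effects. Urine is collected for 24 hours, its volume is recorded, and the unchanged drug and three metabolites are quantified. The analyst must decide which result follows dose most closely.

Most analysts would first convert every concentration to a daily amount, expecting a tighter fit once dilution is removed. Yet this can worsen the fit for most analytes. Shared conditions and a full day's collection probably average out much of the dilution already. Urine left on the cage makes volume inexact, and concentrations of lipophilic compounds may hardly respond to flow. Meanwhile, differences in absorption, metabolism and assay recovery survive the conversion.

In rats, even polar metabolites may improve by only a few hundredths in R², and some deteriorate. That guide rests on limited evidence, and the size in mice must be checked. Treat concentration as the default and proceed analyte by analyte.

1. Plot volume against dose. A trend means that conversion changes the signal along with the noise.
2. Compute amount as concentration × volume. If dosing is per kilogram and weights differ, also compute amount per kilogram.
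3. Take logs of detected concentrations and their volumes. Subtract the respective dose-group means to obtain residuals c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v).
4. Regress c on v. A slope of −1 corresponds to pure dilution and zero to independence from flow. Conversion reduces log-scale scatter only below −0.5.
5. Fit each measure against dose in the same mice. Resample mice with replacement within dose groups, refit both, and form an interval for the R² difference. Retain concentration unless the improvement is convincing.
6. Examine rank correlation and the separation of neighboring doses. A response that flattens at the top can depress R² without any dilution problem.

These expectations do not cover spot samples or drugs that alter kidney function. Calculating the fraction of a dose excreted always requires amounts.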